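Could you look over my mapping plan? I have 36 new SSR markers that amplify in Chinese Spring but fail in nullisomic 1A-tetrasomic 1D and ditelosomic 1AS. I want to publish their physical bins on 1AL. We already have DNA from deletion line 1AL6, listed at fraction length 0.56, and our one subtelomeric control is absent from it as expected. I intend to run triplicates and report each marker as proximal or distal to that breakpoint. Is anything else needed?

Yes, obtain 1AL1 (0.17) and 1AL3 (0.61), and treat 1AL6 as supplementary. It retains some markers that 1AL3 lacks, so a band could come from the distal 39% of the arm. The breakpoint describes the visible chromosome, whereas PCR samples the whole genome. Triplicates would repeat the error, and your control may simply be among the sequences it did lose.

Run all 36 markers on the three lines, adding several well-spaced distal controls. Arrange the columns as 1AL1, 1AL6, 1AL3. Once a marker appears, it should stay present across the row. If several reproducibly appear in 1AL6 and vanish in 1AL3, disregard the 0.56 boundary.

Using 1AL1 and 1AL3, report bands in both as centromere to 0.17, a band only in 1AL3 as 0.17–0.61, and no band in either as 0.61–1.00. Expect broad agreement with linkage or syntenic order.

While you wait for seed, absence from 1AL6 supports a distal position, but presence settles nothing. The evidence is thin, translocation is an unconfirmed explanation, and your comparison will show how your lot behaves.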